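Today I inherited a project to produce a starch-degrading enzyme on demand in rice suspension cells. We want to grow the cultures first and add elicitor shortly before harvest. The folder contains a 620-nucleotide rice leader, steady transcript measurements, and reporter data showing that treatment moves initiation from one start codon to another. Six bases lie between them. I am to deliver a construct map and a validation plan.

The enzyme should begin at the second start, with the first serving as an out-of-frame decoy. One inserted base would arrange that, but ribosomes scanning past the decoy would still make enzyme throughout growth. My main decision is to strengthen the decoy and lengthen the gap together, since either alone may leave a leak. Induction can tolerate both a stronger first start and removal of the native coding region.

1. I will keep all 620 nucleotides, because the region near the starts may not switch by itself.
2. I will put a strong plant consensus context directly before the first start. This is typically adenine-rich with a purine at −3, though I will check rice preferences.
3. I will add 15 nucleotides between the starts, using five histidine codons.
4. I will insert one more base. The gap becomes 6 + 15 + 1 = 22, which is not divisible by three.
5. I will inspect the junction for accidental starts, including any spanning codon boundaries. The decoy frame must have no stop before the enzyme begins, or ribosomes might reinitiate.
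6. I will compare reporter versions of this design with frameshift-only, context-only and spacer-only constructs under mock and elicitor treatment. In-frame counterparts will be my positive controls.
7. I will check background by luciferase or immunoblot as well as microscopy, and confirm that protein rises while mRNA does not.
8. If leak remains or induction is weak, I will vary the spacer in three-base steps and adjust context strength.

The final decision belongs in stable rice cells. An agroinfiltrated leaf could show resting protein because of the different host or because the delivery itself triggers immunity.

The basis for this design is mostly qualitative and comes from one leader with an unknown mechanism, so 15 nucleotides is only my first setting. If our leader proves to depend on upstream open reading frames or a downstream hairpin, I will preserve those elements and reconsider the design.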